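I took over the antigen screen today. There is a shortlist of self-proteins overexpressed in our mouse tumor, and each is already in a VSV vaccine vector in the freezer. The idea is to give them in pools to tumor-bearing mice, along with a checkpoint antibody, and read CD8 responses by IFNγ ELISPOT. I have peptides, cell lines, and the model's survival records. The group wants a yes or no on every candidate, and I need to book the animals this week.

What would make me trust a no? Mostly the harvest date. Habit says days 7 to 10, but that is the timetable for T cells against the virus. A response to an encoded self-antigen can climb between days 10 and 30, just when I would assume it was fading. Pooling makes this worse by cutting each vector's dose, so a good candidate could look exactly like control early on.

So I'll book the deciding cohort for about 30 days after the last dose. A day 10 cohort will show the direction of change, but nothing gets crossed off on it. Candidates get compared at equal dose per vector, and anything negative in a pool gets another try alone at full dose.

Will the mice last? I'll use the survival records to start treatment early enough for controls to get there. I'll also assign dates up front and note every death, since the animals that remain tend to be the better responders.

Each date needs an irrelevant-antigen vector group with the same total dose and antibody, plus an antibody-only group. Blockade can raise antitumor responses unaided, and a vector without tumor antigen can suppress them, so I need both.

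I'll plate purified CD8 cells unstimulated and against our tumor, an unrelated tumor, candidate peptides, and a VSV peptide. That lets me check that any rise belongs to the encoded antigen. Late plates keep the early density, with a lower one added in case they get crowded.

My score is (stimulated spots − unstimulated spots) × 10^6 / CD8 cells plated. A candidate stays if it beats that day's vector control. If it is marginal but climbing, I'll sample later.

The evidence behind day 30 is slim, and my two dates won't locate a peak. Whether the keepers control tumors needs its own experiment.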